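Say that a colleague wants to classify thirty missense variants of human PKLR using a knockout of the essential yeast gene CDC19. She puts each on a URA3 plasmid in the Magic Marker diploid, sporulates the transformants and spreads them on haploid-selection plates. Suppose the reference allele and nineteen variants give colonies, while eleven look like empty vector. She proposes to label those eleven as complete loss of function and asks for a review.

The eleven labels are premature. Magic Marker plating can overlook roughly one real rescue in three for some plasmid-borne genes, including weak rescue and rescue by yeast's own gene. That is reason to check here, where a partly active variant could be labeled dead.

Not every lab sees such losses, so she should compare methods on a few of the eleven. She should replate them, including heavier and longer platings, while dissecting tetrads from the ordinary heterozygous knockout carrying the same plasmids. Both methods need empty vector, yeast CDC19 and the human reference allele.

The spores should grow for a week on nonselective medium. Any that resists G418 and fails on 5-FOA carries the deletion and needs the plasmid, so it counts even if tiny or only a third survivor. A negative requires well-behaved controls and plenty of Ura+ wild-type spores without any rescued deletion spores.

If a plating condition agrees with tetrads and yeast CDC19 passes, she can use it and dissect just the important negatives. Failing that, she should dissect all eleven before classifying them.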